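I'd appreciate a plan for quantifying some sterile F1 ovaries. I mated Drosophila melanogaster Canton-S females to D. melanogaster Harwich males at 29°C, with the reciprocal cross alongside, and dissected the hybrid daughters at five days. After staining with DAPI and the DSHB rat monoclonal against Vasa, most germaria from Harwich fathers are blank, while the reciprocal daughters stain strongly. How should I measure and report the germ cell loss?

Your current stain is suitable, and you can count the blank germaria as empty. The hybrids that cause trouble with this antibody have a melanogaster mother and a simulans father. Their germ cells may show only simulans Vasa until after stage 3, and the monoclonal cannot see that protein, so they need an antibody proven on both species. Canton-S and Harwich are both melanogaster. Your flies have no simulans allele, and the ordinary procedure applies.

1. Decide which ovaries to include before counting. Take all dissected females or a random sample, keeping rudimentary ovaries, since choosing the larger ones would understate the loss.

2. Check that the reciprocal daughters stained well in each batch. Use the same imaging settings for both crosses, and collect stacks through the entire tissue so that you do not overlook a lone germ cell.

3. Have someone code the files. Locate germaria in the DAPI channel first, so that unlabeled ones are as likely to be counted as bright ones.

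4. Mark a germarium as occupied when at least one cell has clear cytoplasmic Vasa. If an ovary is too reduced for you to distinguish germaria, record it separately and note whether it has any labeled cells.

5. For each female, divide occupied germaria by all germaria scored. Compare the cross directions using females as replicates, because ovarioles from one animal are not independent.

6. Report those proportions with the numbers of females and germaria, the frequency of rudimentary ovaries, your selection rule, the antibody, the age and the rearing temperature.

Lower occupancy in the daughters of Harwich males can be described directly as germ cell loss. It is the expected outcome of P-element dysgenesis at this temperature, when the father contributes P elements and the mother supplies no protective piRNAs against them.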